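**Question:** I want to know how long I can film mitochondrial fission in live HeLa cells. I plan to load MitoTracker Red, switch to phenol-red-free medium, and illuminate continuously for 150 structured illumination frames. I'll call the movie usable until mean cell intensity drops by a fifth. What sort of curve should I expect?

**Best answer:** Your cutoff assumes that a label stays with its carrier. Labels that get loose remain detectable, exaggerating persistence. In PET cell tracking, for instance, radioactive metal from dying cells settles in bone and is counted as cells.

Here, light-damaged mitochondria release dye, which goes on glowing in the endoplasmic reticulum. Expect a deceptively slow decline, perhaps after an initial rise. You would accept frames that no longer show fission reliably, and could misrank alternative dyes.

Make a new Otsu mask for each frame, and inspect it for stray reticulum. Plot background-subtracted intensity within it alongside the cell mean, and apply your cutoff to the mitochondrial curve. Track off-target fluorescence and mitochondrial width separately, since either may spoil the movie sooner.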